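A caliper reading of 100 cubic millimetres seems to prove that a mouse has a cheek tumour. It may be almost entirely normal tissue, caught between the same jaws. Averaging more readings only makes the wrong volume more precise.

Blood tests for the protein ANGPTL3 have a related weakness. They count its active three-chain form together with apparently inactive single chains, and so exaggerate the supply of working protein. In both cases, the surplus comes with the sample and survives repetition.

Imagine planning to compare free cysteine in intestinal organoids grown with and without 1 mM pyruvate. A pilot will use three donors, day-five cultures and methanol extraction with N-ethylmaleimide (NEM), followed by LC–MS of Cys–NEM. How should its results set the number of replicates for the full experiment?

A sample-size calculation inherits whatever the pilot counts, and an unwanted contribution can shrink the apparent effect. Here cysteine reversibly attached to pyruvate corresponds to the normal tissue and the single chains. It comes loose as NEM traps the free molecules, so the pilot could demand enormous numbers, or suggest giving up.

In cultured cancer cells, even gentle NEM treatment reports both pools and can erase the difference. Organoids may behave alike, so extract some pilot wells in plain 80% methanol. Measure 1DC and 3GC, permanent conjugates formed from cysteine and triose phosphates during life. They should rise across 50–800 µM medium cystine and fall when 0.5 µM erastin blocks uptake. If they do, and pyruvate leaves triose phosphates steady, calculate replicates from their fold changes and their variation between donors.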